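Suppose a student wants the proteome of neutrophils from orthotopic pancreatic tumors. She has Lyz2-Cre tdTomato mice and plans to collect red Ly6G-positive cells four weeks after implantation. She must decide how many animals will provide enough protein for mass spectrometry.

**1. Why can't she assume that nearly every neutrophil will be red?**

Labeling elsewhere need not carry over to a tumor. In a mammary model using homozygous Lyz2-Cre and one ROSA26-EYFP allele, almost all alveolar macrophages are positive, yet only about half of tumor monocytes and macrophages are. Among tumor neutrophils, in mice with stabilized β-catenin too, the share is near one-fifth, lower than in lung. Her tumor and reporter are different, and outcomes vary by laboratory, so she needs her own measurement.

**2. How should she make it?**

She should analyze about three week-four tumors by flow cytometry, finding live CD11b+Ly6G+ cells first and scoring tdTomato second. Alveolar macrophages from identically treated lung serve as the positive control. A tumor-bearing mouse lacking Cre defines background for each population and tissue.

**3. How does the answer set her animal numbers?**

If labeling is high, she divides the cells required by the red neutrophils recoverable per mouse. If it is low, she tries sorting without the tdTomato gate and bases the cohort on that yield.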